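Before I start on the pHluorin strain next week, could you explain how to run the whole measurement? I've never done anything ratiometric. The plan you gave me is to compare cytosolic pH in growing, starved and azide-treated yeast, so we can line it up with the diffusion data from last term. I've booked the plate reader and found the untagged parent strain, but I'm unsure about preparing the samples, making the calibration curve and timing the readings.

You'll excite pHluorin at two wavelengths and convert the brightness ratio to pH using a calibration curve. The ratio cancels out differences in cell number and expression.

- Grow both strains to OD600 0.5 in low-fluorescence synthetic medium, since YPD glows.
- For calibration, treat some of each with 100 µg/ml digitonin in PBS for ten minutes. Wash, then resuspend in citrate-phosphate buffers from pH 5 to 8 in half-unit steps, allowing 15 minutes to equilibrate.
- Keep growing cells in glucose medium, wash starved cells twice into glucose-free medium, and add azide to a third portion. Match last term's dose, medium pH and temperature.
- Deliver the azide as you did last term, too. Adding it directly tends to acidify cells and slow particles more than giving it in glucose medium after a sugar-free wash. If your notes don't say which you used, measure both, with a washed, no-azide control.
- Load 200 µl in triplicate into a black plate, with parent wells at matching density for every condition.
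- Excite at about 395 and 475 nm, collecting at 510 nm, with gains fixed throughout.
- Read before treatment, then every five minutes through last term's imaging time, shaking between reads.

Subtract the parent's signal at each wavelength, then divide the 395 value by the 475 value. Fit a sigmoid to ratio against buffer pH and read your samples off it. Expect a little above 7 in growing cells and roughly 6 to 6.5 after starvation.

Practise the calibration first, then run three independent cultures, calibrating each day. Read promptly, because cells waiting in pellets acidify.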